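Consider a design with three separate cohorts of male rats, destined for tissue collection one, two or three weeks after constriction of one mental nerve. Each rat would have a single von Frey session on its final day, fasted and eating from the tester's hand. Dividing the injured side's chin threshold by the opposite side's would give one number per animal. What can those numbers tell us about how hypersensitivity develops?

Give every cohort preoperative baselines and matched shams, use filaments reaching 40 g, and analyse the sides separately. The reason follows from how the ratio is formed.

Let both sides start at threshold B. Surgery and time multiply the injured side's threshold by a and the opposite side's by b. The final ratio is

R = (aB)/(bB) = a/b.

Evidence of hypersensitivity requires a < 1, but R equals a only when b = 1. In fasted, hand-fed male Sprague–Dawley rats, a stays near 1 after constriction while b climbs to about 2 by three weeks. R thus approaches 0.5, exactly as if the injured threshold had halved. One final session cannot separate these cases. Dividing each side by its own baseline recovers a and b, and shams show what time, testing and the operation alone contribute. This works whatever drives the rise, though a = 1 does not prove normal sensitivity, since dulling and hypersensitivity could cancel.

Next, a series ending at C records no more than C. Because B lies near or above 15 g, a paw series clips both the baseline and the rise.

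The procedure follows:

1. Train rats for 12 days to rear and eat biscuit steadily from the fingers, removing it when they snatch. Exclude non-learners and consistent responders to the weakest filament.
2. Test blind in the home cage after an overnight fast, and then feed them.
3. From 1.6, 2, 4, 8, 15, 26, 33 and 40 g, start with 8 g, pressed perpendicularly until it just bends. Descend after a flinch or fast withdrawal, and otherwise ascend.
4. Derive the 50% threshold from six stimuli around threshold, assigning non-responders 40 g.
5. Measure three baselines, and retest every few days until collection.
6. Plot each side's raw thresholds, extending the series if they accumulate at 40 g.

Report a and b for each cohort in place of R, and infer hypersensitivity only where a falls below both 1 and the sham value.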